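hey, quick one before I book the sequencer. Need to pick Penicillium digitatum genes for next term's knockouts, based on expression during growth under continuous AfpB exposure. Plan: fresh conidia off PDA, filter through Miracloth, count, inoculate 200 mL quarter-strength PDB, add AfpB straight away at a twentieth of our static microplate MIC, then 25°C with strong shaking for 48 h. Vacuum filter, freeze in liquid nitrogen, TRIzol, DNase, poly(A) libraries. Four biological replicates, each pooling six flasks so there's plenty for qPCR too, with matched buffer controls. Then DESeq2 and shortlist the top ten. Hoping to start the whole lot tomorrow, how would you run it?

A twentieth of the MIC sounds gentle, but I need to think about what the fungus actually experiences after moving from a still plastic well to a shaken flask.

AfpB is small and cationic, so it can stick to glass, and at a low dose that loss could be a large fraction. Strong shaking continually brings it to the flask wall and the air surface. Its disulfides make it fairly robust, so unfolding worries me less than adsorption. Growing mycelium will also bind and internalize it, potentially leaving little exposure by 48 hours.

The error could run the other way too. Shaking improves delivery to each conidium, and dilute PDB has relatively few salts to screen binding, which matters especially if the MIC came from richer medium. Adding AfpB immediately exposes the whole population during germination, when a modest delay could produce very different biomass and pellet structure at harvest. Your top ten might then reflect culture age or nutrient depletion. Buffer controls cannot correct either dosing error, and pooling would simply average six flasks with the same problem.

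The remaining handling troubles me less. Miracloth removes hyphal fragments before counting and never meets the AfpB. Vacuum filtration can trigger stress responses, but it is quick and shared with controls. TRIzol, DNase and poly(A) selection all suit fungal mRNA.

So how wrong could the dose be, and how far must a pilot reach? If adsorption wins, I still get mycelium and can raise the dose. If shaking makes AfpB much more potent, the conidia may never grow, and six empty flasks pool to nothing. Each conidium is continually mixed through a large reservoir of protein, with no established mycelium to soak it up, so that risk is real. Nothing in a static MIC limits the shift to two- or threefold. A narrow series around MIC/20 could therefore leave every flask empty and tell me nothing about where growth resumes. Treating pregrown mycelium would supply RNA, but would not answer your question about growth under continuous exposure.

Tomorrow I would run a pilot in the actual 200 mL shaken cultures, with buffer and twofold steps from MIC/20 to about MIC/1,000, extending the series if it misses partial growth. Weigh the mycelium at 48 hours, choose a dose that inhibits reproducibly while leaving enough for RNA, and only then book the sequencer.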